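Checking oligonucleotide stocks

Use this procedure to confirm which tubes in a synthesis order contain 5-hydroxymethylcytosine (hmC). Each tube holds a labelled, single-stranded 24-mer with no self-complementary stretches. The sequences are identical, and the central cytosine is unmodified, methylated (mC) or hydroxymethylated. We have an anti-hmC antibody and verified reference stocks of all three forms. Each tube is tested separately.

Most people would start with an antibody dot blot against the references, and that is the right choice here. Extra care is needed with duplex DNA, where an antibody may bind hmC facing mC or hmC but largely miss hmC facing C. That behaviour, known from just one polyclonal, escapes an ordinary mC cross-reactivity check. These stocks are single strands that do not pair with themselves, so there is no opposing cytosine to influence binding.

1. Spot equal amounts of each stock in a dilution series, so that some spots fall below saturation.
2. Add all three references to the same membrane. The hmC reference confirms that the antibody works, while mC and C reveal cross-reactivity and background.
3. Fix the DNA and check its label, because uneven retention would distort the comparison.
4. Block, incubate with antibody, wash and develop as usual.
5. Call a tube hmC-positive when it resembles the hmC reference and clearly exceeds both negatives. No duplex controls are needed to support that reading.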